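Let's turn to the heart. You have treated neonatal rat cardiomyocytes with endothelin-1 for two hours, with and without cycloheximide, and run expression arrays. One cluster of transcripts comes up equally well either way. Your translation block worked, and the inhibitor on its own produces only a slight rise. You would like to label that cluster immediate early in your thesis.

Hold off on that label. Those transcripts could have been down by half at one hour and recovered since, probably because the drug also removes feedback brakes. Your controls wouldn't reveal it. Find when they first rise, and run all four conditions then and later, typically at one and two hours. Ask what fraction of the increase above baseline the drug removes. Under 20% throughout earns your label. An early 20–80% means probable second phase, despite recovery. These working cutoffs rest on grouped transcripts, so plot yours individually.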